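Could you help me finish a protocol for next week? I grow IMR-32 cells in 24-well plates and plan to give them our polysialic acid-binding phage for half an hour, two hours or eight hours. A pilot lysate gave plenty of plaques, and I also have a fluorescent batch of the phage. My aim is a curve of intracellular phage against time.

Build the plan around clearing the cell surface, or your curve may mostly describe binding. Skip low-pH glycine, which can deform cells and still leave phage behind. Protease digestion is also incomplete.

At each harvest, wash twice with medium, then let excess receptor draw the phage off. Use 1 mg/mL polysialic acid in medium for five minutes at 37 °C, three times over with fresh solution. Wash five times in PBS, trypsinize briefly, pellet and wash twice more.

Lyse one set for an hour at room temperature in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, having checked that your phage tolerates this. Keep a parallel set intact at every time point. Plot lysed minus intact PFU, trusting only points where the intact count is minor.

This may not transfer to every line, so use your fluorescent batch to see that cell outlines go dark while vesicles stay bright. Entry can continue during stripping, which matters most at half an hour, and intracellular inactivation may lower the eight-hour value.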